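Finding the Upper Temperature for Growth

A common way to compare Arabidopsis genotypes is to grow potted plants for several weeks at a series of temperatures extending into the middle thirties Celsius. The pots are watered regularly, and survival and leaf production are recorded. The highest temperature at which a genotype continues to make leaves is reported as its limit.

A limit obtained at ordinary chamber humidity may be too low by perhaps 4°C. Hot air at 60% relative humidity probably removes water faster than roots supply it, even from moist soil. Above about 32°C, maintain at least 80% humidity throughout, using a humidifier or vented covers, and log both humidity and temperature beside the plants. Vegetative growth is then possible for about a month at 36°C. Because this threshold reflects one laboratory's experience, test it locally. Before accepting any failure as genetic, compare humidities at the same temperature.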